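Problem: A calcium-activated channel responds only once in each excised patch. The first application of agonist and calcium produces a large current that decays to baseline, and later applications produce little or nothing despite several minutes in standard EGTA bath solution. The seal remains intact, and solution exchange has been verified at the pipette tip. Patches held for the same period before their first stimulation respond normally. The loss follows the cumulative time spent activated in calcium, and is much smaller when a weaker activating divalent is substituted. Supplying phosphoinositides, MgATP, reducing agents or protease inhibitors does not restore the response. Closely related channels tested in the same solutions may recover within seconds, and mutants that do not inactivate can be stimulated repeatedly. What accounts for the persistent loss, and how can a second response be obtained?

The best bet is a long-lived inactivated state that binds calcium too tightly for your wash to empty it. Your controls argue against ordinary rundown. If calcium favors inactivation, the inactivated state must bind it more tightly than the active one, so even the roughly 1 nM left by EGTA can prevent recovery. Two versions fit, and they need different remedies:

- If calcium is trapped or readily rebinds, recovery requires emptying the site. Wash for several minutes in 10 mM CDTA at pH 7.1, which lowers free calcium to low picomolar. Omit magnesium, which competes for CDTA, and agonist, which can stabilize inactivation, but keep PIP2. Probe with a few 1 to 2 s pulses, since recovered channels may inactivate quickly. This can partly restore human TRPM2 but is unproven for other channel types. Longer washes, warming to 30 to 35 °C and holding at either polarity are also worth testing.
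- If the selectivity filter has collapsed irreversibly, washing won't work, and the remedy is prevention. Non-inactivating pore mutations would fit either version.

To distinguish them, inactivate a patch fully and apply EGTA and then CDTA washes of equal length, alongside unstimulated controls. Recovery only in CDTA supports calcium trapping, although CDTA might also remove other bound metals. Slow recovery in both indicates a stable but reversible state. No recovery favors collapse without excluding trapping.

For a full-sized second response, limit the first. Use pulses much shorter than the decay time constant or use the weaker divalent, and remove calcium promptly. Otherwise, use a non-inactivating mutant for repeated measurements, or one wild-type patch per condition.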